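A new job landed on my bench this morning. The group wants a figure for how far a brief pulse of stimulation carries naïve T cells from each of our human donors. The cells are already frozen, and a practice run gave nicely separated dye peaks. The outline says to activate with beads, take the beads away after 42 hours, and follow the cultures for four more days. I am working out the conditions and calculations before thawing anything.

Each peak will consist of cells that have halved their dye a given number of times and also stayed alive until harvest. Their own IL-2 influences both processes, and it varies with donor and density. Simply blocking it would starve away the cells I need to see where division ends.

My main wells will therefore get 31.6 U/mL IL-2 on top of 1 µg/mL basiliximab and 5 µg/mL MQ1-17H12. Some IL-2 will escape neutralization, but with CD25 occupied I expect better survival without extra rounds of division.

I'll count after two washes and then daily. Dividing each generation's absolute live count by 2^i gives C_i, and the highest value of Σ(i × C_i)/ΣC_i over time is my figure.

Only one lab's experience supports these amounts, so I'll pilot them against blockers alone. I want a larger late ΣC_i, similar Myc decline, and equal mean divisions wherever both are measurable. Extra division means I use less IL-2. I'll keep plain-medium wells as well, since my main condition could mask donor survival differences caused by IL-2 production.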